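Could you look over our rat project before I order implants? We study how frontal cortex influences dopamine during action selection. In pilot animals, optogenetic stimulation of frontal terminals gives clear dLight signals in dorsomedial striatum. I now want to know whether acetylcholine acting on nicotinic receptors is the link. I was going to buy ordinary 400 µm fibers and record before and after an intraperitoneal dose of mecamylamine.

Order optofluid cannulas, so that you can infuse the blocker exactly where you stimulate and record. In mice, even 10 mg/kg systemically can leave terminal-evoked dopamine intact, although that response is sensitive to local mecamylamine. The same injection can suppress sensory-evoked dopamine, so a sensory control would give false reassurance.

Once the rats have recovered, collect 7.5 minutes of responses at 30-second intervals. Pump in freshly filtered mecamylamine (2 µg/µL in sterile saline) at 0.06 µL/min until you reach 0.6 µL, then collect the same responses again. Give every rat a matching saline session on another day, balancing the order. Express each post-infusion peak as a percentage of its baseline, and compare treatments within animals.

These are mouse settings with modest support. Losing a little over half the response is typical there, but you will need a pilot to establish the dose and effect in rats. Include some animals with an acetylcholine sensor. The solution is roughly 10 mM and could block NMDA receptors, so you need to see whether cortex still drives the cholinergic interneurons.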